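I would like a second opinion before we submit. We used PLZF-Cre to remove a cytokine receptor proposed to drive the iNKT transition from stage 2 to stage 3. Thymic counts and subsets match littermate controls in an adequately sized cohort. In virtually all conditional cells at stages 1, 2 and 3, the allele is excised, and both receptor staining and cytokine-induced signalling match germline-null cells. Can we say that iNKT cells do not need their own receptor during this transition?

Yes, go ahead with that reading. A normal PLZF-Cre phenotype can mislead when slow excision, escaping cells or leftover protein allow signalling to continue through the step being tested. Your cells already lack both receptor and response at stage 1, ahead of that step, and escapees have not filled stage 3.

Make the usual littermate comparison, reporting absolute numbers and subset frequencies with confidence intervals, and show the staining beside it. State that the receptor on iNKT cells is dispensable during the transition from stage 2 to stage 3 under your conditions.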